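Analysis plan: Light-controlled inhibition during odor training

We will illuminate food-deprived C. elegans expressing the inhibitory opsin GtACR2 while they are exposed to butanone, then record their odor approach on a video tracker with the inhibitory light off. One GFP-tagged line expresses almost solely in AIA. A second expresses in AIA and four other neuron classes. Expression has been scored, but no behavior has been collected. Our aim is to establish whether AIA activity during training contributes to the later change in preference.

Both lines will enter the analysis. Selecting on specificity alone could yield a false negative, since neurons left active may cover for AIA however it is inhibited.

For each line, we will fit approach score against odor, light and their interaction, with the plate as the unit. A line qualifies only if it learns normally in darkness and retains attraction after light alone.

If illumination impairs learning in the wider line, we will remove the opsin from AIA by expressing sense and antisense opsin RNA under a second promoter that overlaps there. Our primary comparison will be learning under light with and without this knockdown, where learning equals the mock-trained score minus the odor-trained score. Recovery will implicate AIA. Imaging must confirm that fluorescence persists in the other classes, since spreading knockdown could also produce recovery.

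Recovery plus a negative narrow line will be reported as support for a circuit containing AIA. Redundancy and weaker inhibition by the narrow driver will both remain possible. This approach is borrowed from histamine silencing, so we will verify opsin knockdown first.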